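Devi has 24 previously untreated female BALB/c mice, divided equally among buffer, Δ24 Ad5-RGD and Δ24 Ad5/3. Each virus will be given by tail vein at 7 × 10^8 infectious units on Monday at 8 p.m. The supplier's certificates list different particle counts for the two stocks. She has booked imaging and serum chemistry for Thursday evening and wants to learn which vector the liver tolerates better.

**1. Which booking is missing?**

Devi needs to bleed all three groups on Tuesday at about 8 a.m. That 12-hour sample can catch the enzyme rise accompanying capsid-associated Kupffer cell death. More than half of these liver macrophages can be lost and then replenished by Thursday, making a toxic vector appear harmless.

**2. If Tuesday's values are normal, may she cancel Thursday?**

She may not, because late damage is tied to viral gene expression and can be serious enough to require euthanasia. She should monitor throughout, with humane endpoints agreed beforehand. An early-only rise in BALB/c mice has limited support, and other laboratories see different patterns. A buffer-controlled pilot covering 6, 12, 24, 48 and 72 hours would check her schedule.

**3. How should she choose between the vectors?**

She should measure ALT, AST and LDH on both days and analyze each day by one-way ANOVA with Tukey's test. A favorable verdict requires reassuring results at both times, supported by weights and clinical signs. She should also report particles per mouse, since her matched infectious doses may deliver unequal capsid loads.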